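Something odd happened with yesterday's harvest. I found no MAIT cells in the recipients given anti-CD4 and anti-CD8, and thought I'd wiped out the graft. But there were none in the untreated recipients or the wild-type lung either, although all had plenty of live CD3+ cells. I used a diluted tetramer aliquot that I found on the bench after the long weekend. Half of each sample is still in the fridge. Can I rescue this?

Yes, probably, if you restain today. The empty wild-type lung points to failed tetramer, which is unsurprising after a weekend diluted and warm, so yesterday's result says nothing about the graft.

Test a properly stored MR1/5-OP-RU aliquot on a little wild-type lung first, alongside the 6-FP control. Stain for about 45 minutes at room temperature in the dark, then add antibodies and viability dye. If MAIT cells appear, run the recipients, treating counts as approximate after overnight storage.

If they don't, check the detector channel and borrow working tetramer. Failing that, use a congenic marker if you have one, or CD44-high, IL-18R+ TCRβ+ cells as a rough surrogate.

If you gave a brief, early antibody course in Rag/gamma-c hosts, expect a largely intact lung graft from two weeks after transfer, including CD4+ and CD8+ MAIT cells. A reduction remains possible with heavier dosing or earlier sampling, so compare counts with your untreated recipients.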